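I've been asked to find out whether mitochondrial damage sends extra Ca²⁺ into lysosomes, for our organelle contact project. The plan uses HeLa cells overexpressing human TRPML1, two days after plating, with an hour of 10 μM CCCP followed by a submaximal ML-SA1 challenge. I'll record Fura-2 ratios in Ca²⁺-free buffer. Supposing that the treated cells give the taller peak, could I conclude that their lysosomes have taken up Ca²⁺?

Uneven dye loading needn't trouble me much, because ratio imaging largely cancels it. But I would be inferring an amount from something closer to a speed, through a pathway that the treatment itself can change. Speed of release depends on the gradient and on how often the channels open, so a large gain in opening can conceal a loss of contents.

CCCP generates oxidants, and oxidants keep TRPML1 more active. My taller peak could thus come from lysosomes holding less Ca²⁺, and I would have proposed a transfer on evidence that doesn't show one.

So I couldn't conclude it. With this treatment, even overexpressing cells give a larger ML-SA1 peak together with a smaller response to GPN, which doesn't need TRPML1. Sensitization probably drains some of the store while more than making up for the loss. I'll add sister coverslips for GPN, put 1 mM EGTA in the buffer for both probes, and calculate baseline-subtracted treated-to-vehicle ratios. Net loading should push GPN above one. If it falls below one while ML-SA1 rises, I'll report probable partial depletion through a tonically active channel.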